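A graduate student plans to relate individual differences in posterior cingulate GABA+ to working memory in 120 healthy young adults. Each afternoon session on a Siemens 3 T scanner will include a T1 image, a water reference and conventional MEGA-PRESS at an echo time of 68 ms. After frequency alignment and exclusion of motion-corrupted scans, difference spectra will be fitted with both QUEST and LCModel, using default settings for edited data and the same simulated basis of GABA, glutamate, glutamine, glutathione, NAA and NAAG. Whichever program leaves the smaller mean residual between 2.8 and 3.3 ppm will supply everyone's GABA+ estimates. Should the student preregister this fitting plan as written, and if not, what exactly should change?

A small residual around 3 ppm could mean that a program has measured GABA+ well, but I can think of other ways to get one. A flexible baseline could absorb part of the peak, or the GABA model could broaden to cover signal it does not describe. Neither would look like a bad fit.

That matters here because conventional editing at 68 ms also brings through a macromolecule resonance near 3.0 ppm, contributing roughly half of GABA+. The basis lists six metabolites and nothing for that component. Its signal must therefore end up in the GABA amplitude, the background or the residual, and I cannot count on either program's defaults to model it explicitly. A program that assigns it to background could win the comparison while discarding part of the very quantity being measured. Sharing a basis only gives both programs the same omission.

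Would that merely rescale everyone's values? A constant fractional loss would leave a correlation intact. But the split can depend on linewidth, noise and each person's macromolecule level, so it risks adding variance to the modest differences among healthy young adults. Having 120 participants would make the choice of winner consistent without making it correct. Even with a complete basis, residual size would still reward flexibility. An explicit macromolecule component will trade off against GABA, but their sum should be much better determined than either part.

The acquisition worries me less. Alignment and motion exclusion address subtraction artefacts, afternoon sessions limit time-of-day variation, and the T1 and water reference support tissue-corrected quantification.

I would not preregister this as written. The student should add a co-edited 3.0 ppm macromolecule component to the basis, defining GABA+ as its sum with GABA, and replace the residual contest with LCModel alone, using a prespecified stiff baseline. I am confident that residual size cannot identify the more accurate program, though distortion of the memory correlation remains a risk of unknown size.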